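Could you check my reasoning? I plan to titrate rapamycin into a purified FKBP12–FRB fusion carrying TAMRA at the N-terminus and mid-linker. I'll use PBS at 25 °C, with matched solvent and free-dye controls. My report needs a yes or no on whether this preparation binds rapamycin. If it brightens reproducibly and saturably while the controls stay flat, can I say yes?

Your construct has a layout that would give me pause in a sensor-optimisation project. These sensors respond only through quenching that binding relieves. Putting tryptophan-poor FKBP12 first reduces the response, and so does a linker dye, possibly because the two dyes go on quenching each other in the bound state.

Both effects may well operate in your protein. They make a response smaller, however, and could mislead you only if you were judging the attainable signal or interpreting a flat curve. You are asking whether a clear positive demonstrates binding, and a weakened positive still does.

So yes, that result would support your conclusion. Use the preparation as it is, run the titration and controls as planned, and fit a four-parameter logistic curve to document the saturable response.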